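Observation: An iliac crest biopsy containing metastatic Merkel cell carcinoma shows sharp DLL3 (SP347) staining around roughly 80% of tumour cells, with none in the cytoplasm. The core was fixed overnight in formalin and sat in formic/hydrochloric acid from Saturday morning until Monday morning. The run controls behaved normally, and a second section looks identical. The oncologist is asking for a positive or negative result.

Prolonged strong acid can give DLL3-negative cells stained membranes, even after fixation, while also fading the granular cytoplasmic signal of true expression. Either answer could therefore be wrong. Report "indeterminate, possible decalcification artefact", whatever the percentage. Request tumour that is undecalcified or has had validated gentle decalcification, ideally from this lesion. Repeat sections share the same damage, and routine controls never experienced it. Evidence for the artefact is limited to cell lines, so check your process by giving known negative material the same weekend exposure, alongside a formalin-only match.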